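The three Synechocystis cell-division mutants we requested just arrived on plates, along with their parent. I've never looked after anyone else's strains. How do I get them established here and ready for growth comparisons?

Get all four strains frozen as early as you can, because division mutants can pick up suppressors with repeated subculture, and separation defects may fade even without a detectable mutation.

1. Today, photograph the plates and restreak onto BG-11, using the sender's antibiotics for the mutants. Take a sweep of typical colonies, including small ones, and keep the originals.
2. Grow at 30 °C under about 20 to 30 µmol photons per square metre per second. Expect one to two weeks, and keep the plates from drying out.
3. Meanwhile, ask the sender about segregation, light or glucose sensitivity, passage history and expected appearance. If a mutant looks healthier than first described, request their earliest frozen stock for comparison.
4. Freeze several vials of concentrated cells from the first healthy growth in BG-11 with 8% DMSO at −80 °C, and test that one revives.
5. Check each genotype by PCR, including the wild-type allele, since Synechocystis carries many chromosome copies. Record cell shape, and test for contaminants on LB in the dark.
6. For comparisons, revive stocks and grow three precultures per strain. Dilute to an OD750 of 0.05, omit antibiotics if fully segregated, rotate flask positions and read daily for a week.

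Always use their parent as your control, because laboratory wild types differ. Add cell counts and sizes too, as enlarged cells scatter light differently.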